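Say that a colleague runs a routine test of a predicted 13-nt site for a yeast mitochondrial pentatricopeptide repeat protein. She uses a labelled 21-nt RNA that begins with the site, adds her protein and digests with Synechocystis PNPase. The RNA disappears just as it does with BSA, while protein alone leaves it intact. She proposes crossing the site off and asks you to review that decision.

The gel does not justify dropping the site. Her RNA has eight nucleotides downstream, and PNPase can consume a short site with such a tail despite real binding.

She should first try an RNA ending 0–1 nt after the site. Since not every lab sees the same behaviour, she should digest it alongside the original, measuring each full-length band against its protein-only lane. If only the trimmed RNA survives, and BSA and nonbinding controls are degraded, she should adopt it. If neither survives, her next experiment is a gel shift.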